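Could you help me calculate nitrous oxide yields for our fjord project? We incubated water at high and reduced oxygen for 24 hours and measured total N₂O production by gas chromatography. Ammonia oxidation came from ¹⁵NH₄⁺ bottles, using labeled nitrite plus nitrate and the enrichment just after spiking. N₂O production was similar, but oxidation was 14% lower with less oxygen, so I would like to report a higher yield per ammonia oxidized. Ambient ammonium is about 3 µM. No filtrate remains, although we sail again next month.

The ¹⁵N fraction of ammonium, F, falls during an incubation as the community regenerates unlabeled ammonium. Your oxidation estimates are therefore approximately the true rates × (time-averaged F/initial F). If oxygen changes that ratio, it could generate the whole 14% difference, and with it your higher yield. Good replication and straight accumulation curves would not reveal this. I would use the next cruise to secure the denominator.

1. At each oxygen level, prepare one bottle set with 1 µM ¹⁵NH₄⁺ and 1 µM unlabeled nitrite, and another with 1 µM ¹⁵NO₂⁻ and 1 µM unlabeled ammonium. The second set matters most because its answer does not depend on F. Remeasure N₂O under matching additions.
2. Sample at 0, 8, 16 and 24 hours for nitrite and nitrate concentrations and ¹⁵N fractions. Treat nitrate aliquots with sulfamic acid to remove nitrite.
3. If you can, measure F too, and divide product ¹⁵N accumulation rates in the first set by its time average.
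4. For each interval in the second set, let f be nitrite's mean ¹⁵N fraction. Calculate nitrite oxidation as Δ[¹⁵NO₃⁻]/(f × Δt). Ammonia oxidation then equals Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation.
5. Verify that nitrate gains the ¹⁵N that nitrite loses. The equations allow no other nitrite sources or sinks, which deserves attention at low oxygen. Very slow oxidation may also dilute the nitrite too little to measure.
6. If ammonium is subsaturating or differs between treatments, also compare rates divided by ammonium concentration.
7. Compare the oxygen effect between sets. A gap that changes with oxygen signals treatment-dependent bias. Calculate yield as N₂O-N production divided by the checked oxidation rate, propagating both uncertainties.

Claim a higher yield only if it remains. No general correction factor is established for your existing data, so call those yields apparent and explain the ambiguity.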